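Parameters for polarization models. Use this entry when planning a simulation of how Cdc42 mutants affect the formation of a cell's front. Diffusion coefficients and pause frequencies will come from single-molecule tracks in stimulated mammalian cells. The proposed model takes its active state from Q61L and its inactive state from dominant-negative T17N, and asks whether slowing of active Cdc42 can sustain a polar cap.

1. Treat T17N's mobility as its own until tested, because an inactive mutant need not move like inactive wild-type. KRAS S17N pauses more than both wild-type and oncogenic KRAS in SW48 cells exposed to EGF. It may be held by the exchange factor SOS1, or it may stick to other membrane components. Similar behavior in T17N could reverse your model's mobility contrast.
2. Track T17N, Q61L and wild-type yourself, since the KRAS observations vary among groups and might not extend to Cdc42. Match expression, and image about 20 serum-starved cells per construct before and after stimulation.
3. Compare the fraction of time paused with that of starved, unstimulated wild-type. This matters most, as it shows whether T17N would make the simulated inactive pool too slow.
4. Run a Cdc42-GTP pull-down, because motion alone cannot confirm which samples are inactive.
5. If T17N pauses clearly more, fit the inactive state to the resting wild-type tracks, and reserve the T17N parameters for simulating that mutant itself.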